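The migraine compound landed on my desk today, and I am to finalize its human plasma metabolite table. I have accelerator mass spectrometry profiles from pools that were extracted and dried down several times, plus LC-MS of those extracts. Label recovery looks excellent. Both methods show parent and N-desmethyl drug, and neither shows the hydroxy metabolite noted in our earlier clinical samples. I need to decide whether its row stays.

Both instruments saw the same extract, so their agreement cannot reassure me. The hydroxy metabolite could have decomposed to desmethyl on the bench, with all its label still counted. I need plasma that escaped that treatment.

I will request unpooled frozen aliquots across the time course, do one cold precipitation without drying, and immediately compare them with the old extracts by high-resolution LC-MS. If parent plus 15.995 Da appears only there, with matching retention and fragments, I will enter "circulating, unquantified" and flag desmethyl as possibly inflated. Meanwhile, the row stays, marked "undetected in processed extracts."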